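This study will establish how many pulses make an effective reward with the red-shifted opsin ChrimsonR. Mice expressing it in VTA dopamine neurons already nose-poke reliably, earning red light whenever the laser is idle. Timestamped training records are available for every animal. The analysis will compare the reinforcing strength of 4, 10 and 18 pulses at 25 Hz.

Because continuous access can push every train to maximal poking speed, testing will add an uncued 1 s lockout from train offset. We will square-root transform counts from the last five minutes of 10-minute blocks and test the within-mouse interaction between pulse number and lockout.

Findings vary across laboratories: 3 s can suppress mice, whereas rats can sustain 20 s intervals. A pilot will therefore run 0, 1, 3, 10 and again 0 s. It will also try 5–10 pokes per reward, since such ratios can distinguish frequencies in rats, although they might abolish responding here.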